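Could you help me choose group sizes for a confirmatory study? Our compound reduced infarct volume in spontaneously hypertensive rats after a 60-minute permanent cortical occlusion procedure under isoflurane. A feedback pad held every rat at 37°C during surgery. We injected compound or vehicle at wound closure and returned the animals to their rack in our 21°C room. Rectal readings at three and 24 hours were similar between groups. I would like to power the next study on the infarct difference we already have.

Before using that difference, find out the temperature at which you obtained it. Both groups probably cooled to about 34.5°C roughly 45 minutes after waking, then largely recovered before your first reading. Isoflurane clears quickly, but thermoregulation can stay impaired, and stroke fever cannot be assumed to compensate. The dip is likely rather than established in stroke animals, so measure it.

Pilot your existing routine in sham and stroke rats, with both treatments, using implanted loggers sampling every five minutes. Record cage-side air temperature. Compare each rat's minimum, time to minimum and time below 36°C, looking at absolute values as well as group differences.

Then repeat with cages half over a 37°C mat for about six hours. Log through 24 hours and extend warming if needed.

Cooling protects the brain and might amplify your compound's effect even if both groups cool equally, although that synergy is unproven. Size the confirmation for the smallest worthwhile benefit, using infarct variability from warmed animals, and run it under measured normothermia.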